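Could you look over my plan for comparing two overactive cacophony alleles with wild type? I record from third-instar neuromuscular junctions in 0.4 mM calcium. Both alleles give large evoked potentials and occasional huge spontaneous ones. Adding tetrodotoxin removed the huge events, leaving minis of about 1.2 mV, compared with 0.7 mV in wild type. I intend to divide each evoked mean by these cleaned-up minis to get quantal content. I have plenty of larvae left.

Spontaneous potentials arise when vesicles fuse without a stimulus, and overactive terminals probably release several together. Tetrodotoxin or calcium removal can abolish the giants while leaving smaller compound events. If your true quantum is 0.7 mV, your plan undercounts by roughly 40%.

Measure the quantum from evoked release instead.

1. Record the mean response, V, in your usual saline.
2. Without tetrodotoxin, lower calcium until about 80% of stimuli fail, so that most successes are single vesicles. Start near 0.14 mM and titrate each genotype separately, since your alleles may need 0.1 mM or less.
3. Stimulate well above threshold and collect about 100 responses at the expected latency.
4. Take q as the center of the first histogram peak above the failures.
5. Calculate m = V/[q(1 − V/D)], where D is reversal minus resting potential. Resting potential and input resistance must be comparable between salines.

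The multivesicular explanation is indirect, so lower calcium further and confirm that the peak stays put. If it remains above wild type, the quanta may really be larger.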